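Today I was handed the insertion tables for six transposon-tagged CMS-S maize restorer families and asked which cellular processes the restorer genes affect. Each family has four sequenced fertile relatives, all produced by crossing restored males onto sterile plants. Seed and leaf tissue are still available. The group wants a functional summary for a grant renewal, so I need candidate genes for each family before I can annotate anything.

My summary will mislead if the real genes drop out first. I could intersect each set of four, but these crosses select any pollen grain with a new restoring mutation, and many genes can supply one. A fertile relative may simply not have its family's insertion. I will therefore keep sites found in three of four, even where perfect matches exist. I don't know how common exceptions are, so I will request PCR and allelism tests on them. Those with nonallelic restorers won't count against a gene. Until then, my annotations stay provisional.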